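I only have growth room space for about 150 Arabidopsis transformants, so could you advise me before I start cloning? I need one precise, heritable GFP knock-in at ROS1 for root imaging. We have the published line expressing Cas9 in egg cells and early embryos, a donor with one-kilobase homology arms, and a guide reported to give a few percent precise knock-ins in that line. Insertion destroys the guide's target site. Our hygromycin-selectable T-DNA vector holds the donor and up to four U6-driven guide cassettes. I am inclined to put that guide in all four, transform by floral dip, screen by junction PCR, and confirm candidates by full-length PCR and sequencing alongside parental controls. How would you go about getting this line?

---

With room for 150 plants, the odds come first. At a 3 percent knock-in rate I expect four or five events, and the chance of none is 0.97 to the power of 150, about 1 percent. At a 2 percent rate it is about 5 percent. That is enough space, provided nearly every plant carries the donor.

That depends on selection, and the Cas9 line already contains a T-DNA with its own marker. Egg cell Cas9 constructs commonly confer hygromycin resistance, and I think this one probably does. If so, seedlings would survive with or without the donor. Floral dip transforms roughly 1 percent of seed, so 150 survivors might include only one or two real transformants, and very likely no knock-in.

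Would four copies of the guide help? They all address the same site, so they increase cutting only if guide supply is limiting, rather than Cas9 or homologous repair. Identical tandem cassettes also risk recombination and silencing. Neither is certain, but the reported rate already suffices, so I see little reason to depart from the arrangement that produced it. Recutting is no concern, since insertion destroys the target.

A junction band could also come from a somatic event, a one-sided insertion, or template switching between donor and locus during PCR. Full-length amplification from outside both arms, with sequencing, should remove most of these, and inheritance will become clear when the line is bred to homozygosity.

I would use a single guide cassette with your donor, then dip and screen as you describe. Before cloning, sow the Cas9 parent on hygromycin beside wild type. If it is resistant, replace the donor vector's marker with one the parent lacks, such as Basta resistance, so that all 150 places go to true transformants. With selection working, I am fairly confident you will get your line.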